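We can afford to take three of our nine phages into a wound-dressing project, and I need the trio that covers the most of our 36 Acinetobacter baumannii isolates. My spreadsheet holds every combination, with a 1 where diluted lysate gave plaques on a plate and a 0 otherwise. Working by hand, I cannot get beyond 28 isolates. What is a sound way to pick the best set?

There are only 84 trios, so a script can score them all, but the winner depends on whether your zeros are real. In this species, a phage that never plaques on an isolate may still reproduce on it in liquid, and you could discard your broadest candidate.

Resolve the zeros before ranking, beginning with the eight uncovered isolates. For each pairing, seed three 6 ml LB cultures with a hundredfold dilution of overnight growth and about 10^4 PFU/ml of phage. Shake at 37°C, subculture 1:100 at 24 and 48 hours, and finish at 72. Spot each day's filtrate on a different strain, one on which that phage plaques well. Run cell-free, phage-free and known-host tubes alongside.

The inoculum alone dwindles to roughly 1 PFU/ml, so continued recovery far above that, with clean controls, shows reproduction. Enter these results in a second sheet and rank trios using both.

Finally, compare OD600 curves with and without each shortlisted phage at a multiplicity of infection of 1, using readings before clumping. Curves can miss infection, but a dressing also needs suppression, which replication does not guarantee.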